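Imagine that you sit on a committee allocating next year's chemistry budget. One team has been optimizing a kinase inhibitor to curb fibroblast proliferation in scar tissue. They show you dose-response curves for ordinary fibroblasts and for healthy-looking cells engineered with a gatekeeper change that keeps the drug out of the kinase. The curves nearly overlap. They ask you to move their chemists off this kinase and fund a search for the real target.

Before you move anybody, ask how well that mutant enzyme works. The whole proposal assumes that the edit changed only drug binding. But a gatekeeper mutant can lose half its activity in cells that look perfectly well, apparently because another kinase takes up the load. If the drug hits that kinase too, protection and sensitization can cancel, and you could abandon a good target.

So fund a smaller job first. Have them compare phosphorylation of a separate substrate by equal amounts of each enzyme, without drug. ATP consumption will not do, because it also counts autophosphorylation. Have them screen related kinases for a plausible backup. Then repeat the curves, adding a selective backup inhibitor, a second target inhibitor that spares the backup and that the mutant resists, and an unrelated drug. They should replicate enough to resolve 1.5-fold EC50 shifts.

Specific resistance to the second inhibitor supports keeping the target. Hypersensitivity to the backup inhibitor, absent with the sparing and unrelated compounds, suggests that the original comparison was confounded, although it does not vindicate the lead. The evidence for such compensation is narrow and indirect, so ask whether restoring full activity removes that hypersensitivity.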